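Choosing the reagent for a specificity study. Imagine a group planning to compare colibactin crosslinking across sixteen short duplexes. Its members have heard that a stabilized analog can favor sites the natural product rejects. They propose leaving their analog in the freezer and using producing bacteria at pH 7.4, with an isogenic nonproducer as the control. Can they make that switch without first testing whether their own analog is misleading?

Yes. Producing bacteria supply colibactin itself and are the default for conclusions about its sequence preference. Bacterial colibactin at pH 7.4 crosslinks AT-rich sites and almost never those with two central GC pairs, which a mostly cyclized, methylene-linked analog crosslinks robustly at pH 5. The absent central charge is the best candidate for that difference, but the switch does not depend on it. A comparison on accepted and rejected sites is needed only if they later want the analog as a surrogate. They should proceed with the bacteria, keep exposures subsaturating and rank the sixteen duplexes directly.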